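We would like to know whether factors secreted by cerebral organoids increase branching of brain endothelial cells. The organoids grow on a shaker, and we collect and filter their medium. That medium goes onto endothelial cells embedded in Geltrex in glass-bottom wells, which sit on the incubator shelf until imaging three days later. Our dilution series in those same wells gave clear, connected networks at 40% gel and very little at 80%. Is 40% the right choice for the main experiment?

Yes, use 40%. A dilution series like yours misleads when the gel will later surround an organoid as a floating, shaken droplet. There, degrading gel delivers cells to the tissue surface, so networks can form despite a poor result in gel alone, and soft droplets break. That calls for starting near 80%.

Your endothelial cells receive only filtered medium, and their gel rests undisturbed on glass. The networks must form within the gel itself, under the conditions you have already tested, so your series answers the right question.

For every 25 µL of mixture, combine 10 µL of Geltrex with 15 µL of cold cell suspension on ice. Keep the gel lot, final cell density, well volume and setting time the same as before. Once the gel has set, add conditioned medium or a control of the same medium incubated without organoids and filtered identically.

Image on day three and measure junction density, total network length and free ends with the labels hidden. Repeat with medium from independent organoid batches, and treat those batches as your replicates.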